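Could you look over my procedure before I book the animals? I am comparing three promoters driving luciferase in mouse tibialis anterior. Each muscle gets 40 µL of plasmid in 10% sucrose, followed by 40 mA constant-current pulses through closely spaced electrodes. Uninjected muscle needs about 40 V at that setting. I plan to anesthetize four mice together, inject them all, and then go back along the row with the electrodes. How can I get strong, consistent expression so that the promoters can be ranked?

Most people would inject the whole row first, trusting the bolus to stay put while the DNA spreads. That wait throws away the benefit of the sucrose. At fixed current, V = I/G, so a carrier that lowers conductance G strengthens the field. In living muscle, about 40% of the conductance drop disappears within a minute and all of it by five, probably because ions enter and fluid disperses. Even a minute can cost about half the expression, so position in your row could pass for promoter strength.

Finish each muscle before injecting the next.

1. Measure baseline conductance with your working electrodes and pulse settings. Your 40 mA at 40 V corresponds to 1.0 mS.
2. Arm the stimulator first, with about twice the baseline voltage available, or 80 V here. Otherwise it may fail to deliver the current through the fresh bolus.
3. Mount the electrodes on the injection needle if you can, so that they barely need moving.
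4. Inject, center the electrodes in the bolus, and pulse immediately. This step matters most. Write down the delay and hold it constant for all three promoters.
5. Capture voltage and delivered current, then calculate G_pulse = I/V. The relative field is roughly G_baseline/G_pulse, although electrode interface effects make this inexact. If conductance is not below baseline, assume no gain and check timing, placement and leakage.
6. If some delay cannot be avoided, choose the current from the conductance measured at that delay, using I = G × the intended voltage.

The evidence for these recovery times is limited, and your volume and electrodes may shift them. Before ranking promoters, use one construct in separate muscles pulsed after zero, one and five minutes, and measure both conductance and light output. Keep uninjected muscle as the electrical reference, because saline raises conductance and weakens the field.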